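A microbiologist would naturally assume that a dose bacteria survive in broth is survivable on agar. I read that the oxidant diamide can merely delay liquid Bacillus cultures yet leave plates bare. Crowded cells probably use it up together, while isolated ones face a steady resupply.

Egg allergen assays have a similar trap. They can recover a much smaller share from baked food at trace levels than at high levels, for unknown reasons, so a concentrated reference makes traces look too low. I see no common mechanism, but both calibrations depend on conditions that get left behind.

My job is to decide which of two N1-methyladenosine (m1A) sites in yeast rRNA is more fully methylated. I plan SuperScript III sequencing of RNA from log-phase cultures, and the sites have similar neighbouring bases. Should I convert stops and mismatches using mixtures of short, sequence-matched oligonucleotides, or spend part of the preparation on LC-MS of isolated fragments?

The first route learns a response in one material and imposes it on another, which makes the second seem to behave like the first. My oligonucleotides correspond to the broth and the concentrated reference, and my rRNA to the plate and the trace sample. Short templates arrest the enzyme well, whereas some native m1A gets copied as ordinary A, possibly because of folding. A beautifully linear curve could leave one site badly underestimated, and I would report a difference that isn't there.

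Matching the neighbours doesn't equalise detection, so the weaker site could be less, equally or more methylated. I'll take the LC-MS route, digesting each fragment to nucleosides and including an isotope-labelled standard. Occupancy is m1A/A times the adenosines per fragment, and I'll rank the sites only if their gap clearly exceeds the roughly 10% error.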